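A hasty reader might decide that mice which freeze little are simply poor learners. But in one standard strain, animals that watch others receive tone and shock pairings learn less well afterwards if housed alone from the day before watching. Why housing has this effect is unknown.

A similar reader might decide that a cancer line cannot grow in soft agar. Yet a few preceding days in low serum can nearly eliminate its colonies, despite full serum in the agar, again for unknown reasons. In both, a consequence of recent living conditions passes for a fixed trait.

**Exercise**

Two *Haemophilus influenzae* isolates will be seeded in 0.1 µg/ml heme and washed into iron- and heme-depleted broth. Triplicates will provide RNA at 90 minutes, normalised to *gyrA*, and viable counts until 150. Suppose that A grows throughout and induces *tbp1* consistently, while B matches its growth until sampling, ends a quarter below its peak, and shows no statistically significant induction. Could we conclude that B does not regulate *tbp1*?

**Solution**

An inherent difference is being inferred from material with a deprived past. Deprivation leaves effects that continue into a test, and the same preparation need not be equally harsh for every subject. The seed medium corresponds to solitary housing or serum restriction, and B's missing induction to the missing fear or colonies. Its replicates may merely be too scattered to show a real response, so the conclusion is unsupported.

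Equal growth at 90 minutes is no defence. A sensitive strain's RNA can be unfit for Q-PCR at the very top of its growth curve, probably because heme runs short internally before counts respond. B's modest decline, if repeatable, calls the earlier sample into question. Repeat with both isolates seeded at about 2 µg/ml, so that strain and preparation are not confounded. Check that counts hold to 150 minutes and that independent cultures agree in total RNA and transcript yields, and only then compare induction.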